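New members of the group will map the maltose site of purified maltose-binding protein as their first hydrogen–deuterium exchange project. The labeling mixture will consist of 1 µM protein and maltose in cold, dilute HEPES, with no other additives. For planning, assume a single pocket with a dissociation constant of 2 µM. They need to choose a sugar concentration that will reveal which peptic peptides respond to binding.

An exchange footprint depends on how much ligand is present during labeling. For small proteins with long heparin chains in low salt, even a 1:1 mixture can obscure the site through general protection and lost peptides. Labs report differing outcomes there, so one tests five proteins per chain against heavier doses. This mixture contains no heparin or other polyanion, and maltose is a soluble, uncharged sugar with one pocket to fill. Ordinary saturation applies.

1. **Preincubate with 200 µM maltose.** The bound fraction is approximately ligand / (ligand + Kd), which gives 200 / 202, or 99%.
2. **Add 200 µM maltose to the heavy-water buffer too.** This maintains occupancy after dilution.
3. **Label replicates with and without sugar over the standard time course.** Different regions reveal protection at different times.
4. **Quench and digest all samples identically.** Matched handling keeps back-exchange comparable.
5. **Subtract free uptake from bound uptake.** The difference is greatest when the pocket is full, so use the saturated samples for the final map.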